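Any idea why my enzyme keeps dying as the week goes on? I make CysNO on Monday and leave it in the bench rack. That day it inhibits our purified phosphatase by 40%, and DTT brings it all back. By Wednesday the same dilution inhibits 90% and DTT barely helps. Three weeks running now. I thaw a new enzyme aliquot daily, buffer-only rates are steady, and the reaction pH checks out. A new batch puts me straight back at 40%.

Your CysNO is almost certainly decomposing into a different inhibitor. Monday's result fits reversible S-nitrosation, while Wednesday's suggests irreversible oxidation of a catalytic cysteine. Make it fresh for each experiment, keep it dark on ice with 0.1 mM DTPA, and check the concentration at 338 nm.

To identify the culprit, pretreat some aged stock before adding enzyme:

- Try catalase first. Protection points to peroxide from thiol oxidation, my best guess.
- Try EDTA if your enzyme tolerates it. Protection suggests trace metals, so use cleaner reagents and fresh plasticware.

If neither helps, another breakdown product is likely, and intact protein mass spectrometry could distinguish oxidation from an adduct. You needn't solve that to carry on, but repeat any measurements made with old stock.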